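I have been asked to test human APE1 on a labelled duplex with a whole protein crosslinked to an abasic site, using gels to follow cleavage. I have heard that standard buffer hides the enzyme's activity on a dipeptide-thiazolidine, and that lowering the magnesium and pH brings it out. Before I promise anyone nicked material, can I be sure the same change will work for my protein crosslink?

No, I can't promise that. The dipeptide behaviour is solid: next to no cutting at 10 mM MgCl2 and pH 7.5 even with micromolar APE1, and slow cutting by about 20 nM at 0.1 mM and pH 6.8, with magnesium the main barrier. A whole protein is a much bigger obstacle and could stay uncut in either.

Still, the extra buffer is cheap, and without it a negative would mean little. I'll run both at 30°C, correcting for EDTA brought in with the crosslink. If cutting appears, I'll raise the enzyme until the rate levels off, then give it more time, starting with a 5–40 minute series.

I'll track the crosslinked band itself, with enzyme-free, APE1 plus 10 mM EDTA, plain abasic and undamaged controls. A 3′ label will let me check whether the downstream piece retains the protein, since an abasic-sized piece alone suggests reversal or contamination.

For now I'll promise only the test. If the crosslink survives prolonged excess enzyme in both buffers while the abasic control is cut, I'll report resistance under those conditions.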